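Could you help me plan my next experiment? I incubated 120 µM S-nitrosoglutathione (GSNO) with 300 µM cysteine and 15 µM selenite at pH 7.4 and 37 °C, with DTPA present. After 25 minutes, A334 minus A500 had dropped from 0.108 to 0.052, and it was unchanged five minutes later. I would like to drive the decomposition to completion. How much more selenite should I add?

Hold off on adding more, because your reaction probably finished within about five minutes. At this dose, secondary products can subsequently push the absorbance back up to a steady level, even after A500 is subtracted. Your 0.052 could contain no GSNO at all.

1. Repeat the same mixture. Scan GSNO alone, add selenite and then cysteine, and scan 250–600 nm every 30 seconds for half an hour.
2. Plot A = A334 − A500 and find its lowest value. Report (A_start − A_min)/A_start and the time of that minimum.
3. If the trace climbs again, call that fraction a lower bound, since products may appear before the GSNO is gone. Look for loss of the 334 nm band to judge completion, and for rising uncorrected A480 to detect products.
4. Run cysteine and selenite alone to see their absorbance, but do not assume you can subtract it, because GSNO may change what forms.

For a cleaner measure of extent, try less selenite. With cysteine, 0.5–3 µM can decompose most or all of the GSNO.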